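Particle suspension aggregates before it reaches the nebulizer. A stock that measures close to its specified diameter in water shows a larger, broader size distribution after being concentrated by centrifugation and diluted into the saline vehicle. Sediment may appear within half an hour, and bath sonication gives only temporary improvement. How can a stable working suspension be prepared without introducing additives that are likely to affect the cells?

Keep the particles in water and remove most or all of the salt. Saline screens the charge that keeps them apart, which would explain why sonication helps only briefly. Pelleting is the other likely contributor, since it forces particles together and removes free stabilizer.

1. Find the damaging step by comparing untouched and centrifuged stock, each in water and saline, at matched concentration. Measure size at 0, 30 and 60 minutes. Growth only in saline implicates salt, while enlargement in water after spinning implicates centrifugation.
2. Nebulize in water if output is steady. If the mesh needs ions, add about 0.009% NaCl, a hundredth of physiological strength, just before use. The small volume deposited by a cloud is usually well tolerated, but include a vehicle control.
3. Avoid pelleting by buying a more concentrated stock or nebulizing repeatedly. Otherwise, use gentle ultrafiltration, stopping at about fivefold and checking recovery.
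4. Start from fresh stock, because hard aggregates rarely redisperse fully. Sonicate briefly in a cool bath before adding any salt.

Aim for a diameter within about 10 to 20% of the stock for twice your handling time, and check collected aerosol too.

If saline is essential, try 0.05 to 0.1% serum albumin, added before the salt. Cells generally tolerate it, though its corona can alter uptake, so use it consistently across groups.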